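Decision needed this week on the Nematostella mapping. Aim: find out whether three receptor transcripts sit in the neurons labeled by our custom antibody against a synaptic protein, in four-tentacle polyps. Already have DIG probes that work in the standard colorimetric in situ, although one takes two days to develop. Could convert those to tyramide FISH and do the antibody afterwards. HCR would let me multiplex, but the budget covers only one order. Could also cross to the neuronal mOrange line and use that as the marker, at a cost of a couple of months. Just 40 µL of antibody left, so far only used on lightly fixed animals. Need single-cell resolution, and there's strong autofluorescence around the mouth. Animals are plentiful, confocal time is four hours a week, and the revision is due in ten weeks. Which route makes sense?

I'd spend the order on HCR and follow it with your antibody. It gives cellular resolution, is gentler on epitopes than a hot DIG hybridization, and multiplexing makes the most of your confocal hours.

Before ordering, run a few polyps through a mock HCR with homemade buffers and no proteinase K, then immunostain beside lightly fixed controls. At 1:200 in 100 µL, each test costs just 0.5 µL. If the epitope fails, try staining first under RNase-free conditions and postfixing. Check also that the antibody outlines cell bodies, since synaptic puncta alone won't let you assign transcripts to cells.

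Order all three sets with different amplifiers, and as many probe pairs as the weak transcript allows, ideally 30 or more. Put that one in 647, the others in 546 and 594 if your confocal separates them, and the antibody in 488. Include a no-probe control for oral autofluorescence, relax polyps in magnesium chloride before fixing, and score with DAPI in single optical sections.

If HCR isn't convincing by week five, switch to tyramide for the missing transcripts, one at a time. Start the mOrange cross now only as cheap insurance: it finishes too close to the deadline and doesn't identify the same neurons by default.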